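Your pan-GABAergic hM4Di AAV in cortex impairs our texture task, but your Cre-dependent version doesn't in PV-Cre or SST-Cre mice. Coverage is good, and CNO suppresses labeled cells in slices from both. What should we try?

Most likely, suppressing either class alone leaves enough inhibition to support the task. We'd try the following, in order:

1. If you haven't already, give the same CNO dose to mice with a fluorophore-only virus, and check the pan-GABAergic mice for epileptiform activity. Either could make the original deficit nonspecific.
2. Inject the Cre-dependent virus into mice carrying both PV-Cre and SST-Cre, matching titer and volume. A deficit would support redundancy.
3. If that does nothing, target the remaining interneurons with VIP-Cre or Ndnf-Cre.
4. Before trusting any negative, record in vivo about 30 minutes after CNO, since slice suppression can overstate the effect in strongly driven cells. If firing persists, switch to soma-targeted GtACR2.

Meanwhile, test your existing mice on more similar textures. This needs no surgery and may expose a partial deficit.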